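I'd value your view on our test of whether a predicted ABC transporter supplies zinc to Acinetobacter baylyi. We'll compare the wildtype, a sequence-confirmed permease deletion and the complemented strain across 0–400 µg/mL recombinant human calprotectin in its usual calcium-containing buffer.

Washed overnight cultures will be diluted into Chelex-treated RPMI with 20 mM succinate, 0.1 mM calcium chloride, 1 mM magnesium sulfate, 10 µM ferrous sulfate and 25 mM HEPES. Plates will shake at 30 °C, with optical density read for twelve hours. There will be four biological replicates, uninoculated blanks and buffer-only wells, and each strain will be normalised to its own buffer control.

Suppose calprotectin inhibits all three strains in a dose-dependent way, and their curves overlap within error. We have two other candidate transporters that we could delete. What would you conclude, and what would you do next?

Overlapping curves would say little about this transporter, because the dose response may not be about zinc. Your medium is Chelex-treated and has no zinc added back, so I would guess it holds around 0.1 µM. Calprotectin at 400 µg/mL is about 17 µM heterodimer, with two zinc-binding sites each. Zinc should therefore be scarce, but is it the only nutrient that runs short? Chelex also strips manganese, your supplements include none, and one of calprotectin's two sites binds it tightly when calcium is present. If the wildtype is starved of manganese, better zinc uptake may gain it nothing, and the curves could overlap even with the gene doing exactly what you predict.

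I would leave the transporter's role open and postpone the other deletions. Repeat the three-strain comparison with no added zinc and 25 µM manganese, which is more than the top dose can bind. Include matching wells that also receive 25 µM zinc. The persuasive result would be a defect that emerges with manganese and disappears with complementation or zinc. Zinc rescue alone would say little, because excess zinc also fills the manganese-binding site.

Outcomes with this approach vary between labs, so begin with a small plate to check that the supplement is tolerated and improves wildtype growth in your hands.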